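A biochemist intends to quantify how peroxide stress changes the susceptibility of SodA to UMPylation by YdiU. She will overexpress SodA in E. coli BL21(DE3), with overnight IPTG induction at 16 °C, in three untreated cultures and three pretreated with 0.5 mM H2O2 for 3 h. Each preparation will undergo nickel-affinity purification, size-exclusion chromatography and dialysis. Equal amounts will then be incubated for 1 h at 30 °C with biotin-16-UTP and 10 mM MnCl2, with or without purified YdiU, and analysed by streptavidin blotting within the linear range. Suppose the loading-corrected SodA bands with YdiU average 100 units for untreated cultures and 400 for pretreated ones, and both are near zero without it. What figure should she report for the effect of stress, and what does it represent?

BL21(DE3) has its own YdiU, so it is worth asking whether the host enzyme could create this difference. If active YdiU came through both columns with SodA, it would label SodA in the reactions without added enzyme. Those are near zero for both preparations, so carryover is negligible.

Host YdiU could also attach unlabelled UMP before purification, blocking sites invisibly. But peroxide should, if anything, increase that modification and so reduce subsequent labelling, the opposite of what she sees. To explain a fourfold increase, roughly three quarters of the available sites would have to be blocked in the untreated preparation and almost none after stress. That is implausible for heavily overexpressed SodA and native amounts of YdiU in unstressed cells.

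She should report a fourfold increase (400/100, or 300% above untreated), with its uncertainty from the three cultures per group. It represents the relative YdiU-dependent incorporation of biotin-UMP into equal amounts of purified SodA in one hour under her assay conditions, showing that SodA from stressed cells is a better substrate in vitro. It does not give the fraction modified in cells or a rate constant, and it leaves open which lasting change, such as oxidation or altered metal loading, is responsible.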